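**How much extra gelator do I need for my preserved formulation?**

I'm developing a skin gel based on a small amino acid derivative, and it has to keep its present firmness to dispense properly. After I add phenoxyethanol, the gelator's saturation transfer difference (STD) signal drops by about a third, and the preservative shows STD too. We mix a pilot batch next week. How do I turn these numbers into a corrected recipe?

Most people would first top up the gelator in proportion to the lost signal, assuming the preservative has displaced it. That could make an already firmer gel too stiff to dispense. Fibres have no set number of sites, and an exchanging additive can become part of them. Both slower release and a larger dissolved pool can lower gelator STD, so the drop gives you no dosing factor.

Make samples with and without preservative at identical gelator loading. When their signals stop changing, quantify dissolved gelator by fully relaxed proton NMR with a coaxial standard. The solid fraction is 1 − dissolved/total. Then look for phenoxyethanol in carbon-13 cross-polarisation magic angle spinning spectra of undried gel.

Broad preservative peaks plus more solid gelator suggest co-assembly, so you may need no extra, or even less. Weak preservative STD without rigid peaks suggests surface contact, and the recipe may stand. More dissolved gelator is the reason to try a higher loading.

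These patterns have little testing across gelators, so set the final amount by measuring storage modulus on small batches.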